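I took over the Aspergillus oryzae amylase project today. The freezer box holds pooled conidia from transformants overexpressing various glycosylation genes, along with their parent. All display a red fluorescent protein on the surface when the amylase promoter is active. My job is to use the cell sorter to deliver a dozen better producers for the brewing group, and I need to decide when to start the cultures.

Normally I would sort overnight germlings, but they probably secrete too little for glycosylation to become limiting, leaving good clones hidden. I'll therefore induce for days, harvest when amylase rises sharply and digest the mycelium into protoplasts. Keeping them in 1 M sorbitol, I'll collect those brighter than identically treated parent cells.

Losing the wall sounds fatal for a surface reporter, yet usable fluorescence persists in Trichoderma. Neither that nor the timing is established for my fungus, so I'll check the signal after digestion and measure secreted amylase from my picks.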